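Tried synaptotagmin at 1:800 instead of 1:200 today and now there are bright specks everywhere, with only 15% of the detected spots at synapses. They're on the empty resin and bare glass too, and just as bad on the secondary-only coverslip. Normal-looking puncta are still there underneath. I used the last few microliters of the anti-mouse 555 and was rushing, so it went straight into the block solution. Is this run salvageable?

Probably, yes. The specks are almost certainly aggregates from the bottom of the unspun secondary tube. They're on bare glass and the secondary-only coverslip, so the primary dilution isn't the cause.

1. Try rescuing the images first. After alignment, keep only puncta present in at least two consecutive sections, and mask unusually bright or large objects. Tune this on the secondary-only coverslip, where almost nothing should survive. That should do for a qualitative answer, though you'll lose some small real puncta.
2. If you need counts or intensities, elute with 0.2 M NaOH and 0.02% SDS for about 20 minutes, rinse well, and check that the specks have gone before restaining. Image any other channels you need beforehand, since elution strips those too.
3. Restain with a new tube of secondary, spun at 10,000 g or more for 5 to 10 minutes, pipetting from the top. Include another secondary-only control. If that's still speckled, make fresh block and pass it through a 0.22 µm filter.
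4. If the specks survive elution, restain in another color, such as 647, or use a fresh ribbon.

Don't judge 1:800 by the 15% figure, because the aggregates inflate the denominator. Instead, compare the fraction of reference synapses with synaptotagmin signal against your 1:200 run, since the remaining puncta suggest it may be working.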